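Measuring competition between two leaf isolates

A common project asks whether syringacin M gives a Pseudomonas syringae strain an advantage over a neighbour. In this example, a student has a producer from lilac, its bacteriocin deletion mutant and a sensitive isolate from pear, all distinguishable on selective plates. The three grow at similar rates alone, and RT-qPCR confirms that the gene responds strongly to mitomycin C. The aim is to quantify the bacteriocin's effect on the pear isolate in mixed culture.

Dry the established co-culture and let it regrow before counting. Mitomycin C raises transcription but can leave competitors unharmed, probably because the protein remains in the cells. Drying releases it.

1. Adjust washed overnight cultures to OD600 0.01. Combine the pear isolate 1:1 with the producer and, separately, with the mutant.
2. Pipette 5 µL onto 6 mm paper discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C.
3. Dry the discs for 4 hours at room temperature in an empty, open dish enclosed with saturated MgCl₂. Leave some of each mixture undried.
4. Lay them unrinsed on fresh plates of the same medium at 28°C. Count both strains 48 hours after spotting.

Suppression equals log10(pear isolate CFU with mutant / pear isolate CFU with producer), which accounts for deaths from drying itself. Expect a positive value only after drying and regrowth.

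Use spare discs to confirm that drying lowers producer numbers roughly a hundredfold and that producer and mutant recover equally. These conditions rest on one strain pair, so the drying time may need adjustment.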